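What happens to your sample before it reaches our instruments?

When nematodes are digested in warm detergent and protease, their RNA can break up, probably because nucleases act before lysis is complete. The concentration looks fine, but full-length molecules are lost.

When insect cells secrete the protein-trimming enzyme ACE2, its purification tag disappears during culture, probably through self-digestion. Plenty of protein is made and little is recovered. In both cases, a necessary incubation also alters the material.

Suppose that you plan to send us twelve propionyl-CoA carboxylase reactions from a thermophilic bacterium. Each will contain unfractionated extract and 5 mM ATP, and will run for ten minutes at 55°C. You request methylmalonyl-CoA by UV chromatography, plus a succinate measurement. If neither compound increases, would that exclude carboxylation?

Your target also forms in a mixture capable of destroying it, and such targets read low. Methylmalonyl-CoA is detected through its CoA, much as ACE2 is caught by its tag. Losing that handle hides the product and also keeps it from becoming succinate, so both negatives could wrongly exclude a working pathway.

In hot crude extracts, hydrolysis alone can outpace the thioester's accumulation. Ask us first for its free acid, [¹³C]methylmalonate. Use 40 mM [¹³C]bicarbonate, stop samples at 0, 5 and 10 minutes, and dry them under nitrogen without hot acid. Include reactions omitting ATP or propionyl-CoA. We will silylate them for GC-MS and correct for natural isotopes. Label that rises only in the complete mixture would be qualitative evidence of carboxylation.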